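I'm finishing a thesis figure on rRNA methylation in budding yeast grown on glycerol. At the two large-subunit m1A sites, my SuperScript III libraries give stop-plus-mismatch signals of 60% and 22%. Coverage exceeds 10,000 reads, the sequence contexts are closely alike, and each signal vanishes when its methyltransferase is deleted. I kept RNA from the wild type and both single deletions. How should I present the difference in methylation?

Measure both occupancies by LC-MS before claiming a difference. The enzyme can read through m1A without error more often at one site, however alike the contexts, so your sites could be equally methylated. Neither depth nor a matching oligo curve rules that out.

Purify 25S rRNA from your three saved preparations, digest it with an isotope-labelled standard added, and multiply m1A/A by the adenosines per molecule. Each deletion reports the remaining site, and the two should sum to wild type within roughly 10%. Plot those values. Few sites have been examined this way, so no ready-made correction exists.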